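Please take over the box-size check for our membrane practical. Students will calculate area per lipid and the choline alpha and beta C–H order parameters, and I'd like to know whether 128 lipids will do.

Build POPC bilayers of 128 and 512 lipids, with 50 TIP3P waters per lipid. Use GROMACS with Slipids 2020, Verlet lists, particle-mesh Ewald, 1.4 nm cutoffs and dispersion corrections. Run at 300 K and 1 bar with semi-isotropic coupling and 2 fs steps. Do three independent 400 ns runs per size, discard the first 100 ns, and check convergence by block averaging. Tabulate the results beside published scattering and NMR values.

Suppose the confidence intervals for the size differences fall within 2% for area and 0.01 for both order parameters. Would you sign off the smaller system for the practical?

We can start by sizing the smaller box. With 64 lipids per leaflet at roughly 0.65 square nanometres each, we have about 42 square nanometres, or a side of 6.5 nanometres. Half of that comfortably exceeds the 1.4 nanometre cutoff. Fifty waters per lipid gives a water layer roughly 4.5 nanometres thick and exceeds the thirty or so needed for full hydration, so neither water shortage nor contact between periodic bilayers looks likely.

Next we compare the run length with the motions being averaged. Headgroups rearrange over roughly nanoseconds to tens of nanoseconds, and box area relaxes on similar timescales. We retain 300 nanoseconds per run, or 900 per size, averaged over many lipids. POPC at 300 K is also nearly thirty degrees above its melting transition, so slow gel formation is implausible, and block averaging should expose lingering drift.

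What does the small box leave out? It suppresses undulations longer than its side, whereas the larger box admits wavelengths up to about 13 nanometres. That would matter for bending fluctuations, and periodicity also affects lateral diffusion, but the students are measuring neither. With a bending stiffness of roughly 25 times the thermal energy, the extra ripples should change projected area by only a few tenths of a percent, well within the tolerance.

The order parameters deserve a second look because their magnitudes are only around 0.05, making 0.01 a sizeable fraction. However, that margin is comparable to the precision with which simulation and NMR can usefully be compared, and the whole confidence interval lies inside it. Both sizes might share a force-field error, but the table of experimental values would show that, and adding lipids would not cure it.

I would sign off the 128-lipid system as planned. The risk that box size materially distorts these three quantities is low, and I am confident that the comparison supports using it for this practical, at roughly a quarter of the computing cost of the larger system.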